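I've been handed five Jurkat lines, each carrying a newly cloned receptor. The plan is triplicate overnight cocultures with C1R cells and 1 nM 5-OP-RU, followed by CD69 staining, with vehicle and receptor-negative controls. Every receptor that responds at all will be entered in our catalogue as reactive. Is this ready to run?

One late look at a changing response gives me pause, since whatever happened earlier may have been erased. Mineralized gels implanted under mouse skin without a bone-inducing factor can lose their mineral within weeks, leaving a late scan with nothing to find.

For that to hurt me, my answer would have to depend on something that time removes. CD69 builds towards a plateau, and what disappears overnight is a strong receptor's lead over a weak one. That is why sensitivity comparisons are read at about 4 hours.

But the catalogue records only yes or no, and a weak receptor that gets there slowly has earned its yes. The plan is ready. I'll mix 100,000 Jurkat cells with 50,000 C1R cells, leave them overnight, and score CD69 on live, CD20-negative cells against the planned controls.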